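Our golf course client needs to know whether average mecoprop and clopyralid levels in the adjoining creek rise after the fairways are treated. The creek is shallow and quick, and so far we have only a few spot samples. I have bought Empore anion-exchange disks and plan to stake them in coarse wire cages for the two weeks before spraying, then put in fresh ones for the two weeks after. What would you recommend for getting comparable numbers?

Put a 0.2 µm polyethersulfone membrane over every disk, and calibrate them that way. A cage leaves the surface open to the current, where a disk can start to lose strength after some seven days. You could finish both periods with samples you can scarcely handle, whatever cleanup you use. Skip the membrane only for quick presence checks of one to four days. Little is known about how durability varies between waters, so stake out a few spares beforehand.

Next, let uptake set your visiting schedule. Run a time series in regularly renewed, spiked creek water at similar flow and temperature, and model it as M(t) = M∞(1 − exp(−kt)). Half of equilibrium comes at ln(2)/k, which may be only six days despite the cover. Swap samplers within the shorter of your two half-times, using the same schedule before and after spraying. Obtain Rs by dividing the uptake slope over that window by the mean water concentration, then compare periods using M/(Rs × t).

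Finally, check recovery from spiked, dried disks with 10 mL of 9:1 ethyl acetate/acetic acid. Clopyralid can elute poorly, probably because it binds too tightly.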